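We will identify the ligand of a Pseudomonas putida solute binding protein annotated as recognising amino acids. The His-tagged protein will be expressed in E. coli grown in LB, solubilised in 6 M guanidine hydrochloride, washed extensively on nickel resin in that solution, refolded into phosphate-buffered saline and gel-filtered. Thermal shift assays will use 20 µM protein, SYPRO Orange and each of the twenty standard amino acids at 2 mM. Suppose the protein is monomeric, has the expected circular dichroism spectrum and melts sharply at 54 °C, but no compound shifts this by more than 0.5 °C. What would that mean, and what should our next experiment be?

The first thing we'd suspect with a flat screen is a site that is already occupied, since these proteins scavenge ligands from LB and the host and can hold them through native purification. But ours has been unfolded in 6 M guanidine and washed extensively while tethered, so that cargo should be gone. Guanidinium itself resembles the arginine side chain, and any imidazole used for elution resembles histidine, but refolding and gel filtration should leave far too little of either to compete with 2 mM ligand.

What about the things still in the tube? Phosphate is a ligand for some binding proteins, though it is an unlikely occupant of a pocket resembling amino acid receptors. The tag can carry a little nickel, but that couldn't sequester millimolar amino acid. SYPRO Orange mainly binds exposed hydrophobic surfaces, and there's little reason to expect it to block a polar cleft. Acidic or basic stocks could move the pH, but that would tend to create shifts, and we see none.

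Could we have refolded it into something inactive? Circular dichroism alone wouldn't exclude that, but a monomer with the expected spectrum and a sharp melt at 54 °C is very probably native. Sensitivity looks adequate too. The ligand is in hundredfold excess, and the micromolar or tighter binding typical of this family should give several degrees of stabilisation.

That leaves the annotation, which predicts a fold much better than a substrate. Related proteins recognise nonstandard amino acids, amines and other metabolites, and P. putida lives on a wide range of these. Our twenty compounds sample only a small part of that chemistry.

Most likely the protein is folded and empty, and its ligand isn't a standard amino acid. We can be fairly confident of that, though it isn't proof. Next we should run the same assay on the same preparation with a broader metabolite panel, including D-amino acids, GABA, ornithine, polyamines, betaines and dipeptides, plus compounds suggested by the neighbouring genes.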